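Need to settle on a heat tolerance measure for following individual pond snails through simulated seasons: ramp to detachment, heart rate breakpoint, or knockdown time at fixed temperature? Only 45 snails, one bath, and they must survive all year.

I'd use ramp to detachment. It's quick, you can run several snails at once in one bath, and they usually recover if removed promptly.

1. Pilot on about five snails, watching survival and feeding for two weeks, then retest to check repeatability. Mark the other 40 with glued bee tags.
2. Follow about 30 and keep ten under the same seasons, untested until the end, to check for effects of repeated heating.
3. Test once per season, after three to four weeks at that temperature. Fast them for 24 hours, keep the time of day consistent and record shell length, since they'll grow and age.
4. Run six to eight at a time in individual mesh-topped pots, with aeration and a probe in a spare pot. Keep access to air consistent, and allow 15 minutes to attach at their holding temperature.
5. Ramp at 0.25°C per minute in every season. Snails sometimes let go voluntarily, so confirm with a gentle touch that they can't grip.
6. Move each straight to cooler water, return it to its holding temperature and check recovery at 24 and 48 hours.

Heart rate breakpoint is better if you want the cardiac mechanism or your snails won't attach reliably, but it needs sensors or translucent shells, and you must heat past the breakpoint to locate it. Knockdown time suits large, one-off comparisons. Here, a temperature that works for summer snails could injure winter ones.

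If the pilot causes deaths, switch to a gentler endpoint, such as when crawling stops. Start with young adults and check your species' lifespan, because old age may cost you more snails than testing does.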